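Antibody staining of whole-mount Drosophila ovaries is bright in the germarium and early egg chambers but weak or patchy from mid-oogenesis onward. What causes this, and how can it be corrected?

The likeliest cause is poor antibody penetration as the chambers enlarge beneath their follicle epithelium and muscle sheath. Comb the ovarioles apart, permeabilize in 0.5 to 1% Triton for one to two hours, and rock in primary for 48 hours at 4°C, with secondary overnight.

Overfixation makes this worse, so limit 4% formaldehyde to 15 to 20 minutes. Too much tissue can also exhaust the antibody, so use five to ten ovary pairs per tube.

Compare with DAPI in a z-stack. An antibody-bright rim around an evenly DAPI-stained chamber suggests poor access, whereas both fading with depth suggests yolk scattering, which clearing helps. For stages 13 and 14, roll fixed oocytes between frosted slides to remove the eggshell. If interiors stay blank, use cryosections or a fluorescently tagged protein.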